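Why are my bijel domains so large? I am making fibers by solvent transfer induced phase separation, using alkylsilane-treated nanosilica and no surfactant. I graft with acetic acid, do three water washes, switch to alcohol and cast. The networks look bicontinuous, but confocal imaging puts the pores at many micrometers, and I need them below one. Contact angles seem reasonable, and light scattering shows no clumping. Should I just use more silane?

Before changing the silane, put a pH electrode in your washed aqueous dispersion. It will probably read about 3. Bring it to 7–8 before the alcohol exchange, and at suitable coverage you can expect domains around an order of magnitude smaller.

The last water affects how ionized the particles remain in alcohol. Your contact angles hardly reflect this. It is also tempting to keep charge low so that particles adsorb quickly, but in this system that gives the coarser network. Extra silane is no substitute, and too much coarsens the structure as well.

Here is the full route for 20–30 nm silica.

1. Multiply target coverage by silica mass, specific area and silanol density, then divide by Avogadro's number. For 140 m²/g and 4 silanols/nm², 13% takes 0.12 mmol of silane per gram.
2. React in ethanol, water and acetic acid at 70 °C, then spin down and resuspend in water three times.
3. Stir in 0.1 M NaOH until you reach pH 7–8. Go by the meter, and keep well clear of pH 10, above which silica dissolves.
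4. Spin down and resuspend in 2-propanol twice, finishing at 30–40 wt%. Check that size stays near the primary value and mobility becomes more negative. A small shift is normal.
5. Make a near-critical precursor with 16 wt% particles. One option by volume is about 43% 2-propanol, 21% diethyl phthalate and 36% aqueous glycerol (30 wt%). Extrude into toluene.
6. Image from the middle outward, because fine surface pores can surround a coarse interior. Plain hexane can destroy the fibers, so for imaging only, add 5 vol% pentanol and saturate it with cetyltrimethylammonium bromide.

Vary pH and coverage together in a small grid. For dodecyl chains, try 13% at pH 8 and 17% at pH 7 first. Octyl chains need about 25–35% and may only reach micrometer scale.

This advice rests on one silica and one set of liquids, and why it works is unproven. Redo the grid if yours differ.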